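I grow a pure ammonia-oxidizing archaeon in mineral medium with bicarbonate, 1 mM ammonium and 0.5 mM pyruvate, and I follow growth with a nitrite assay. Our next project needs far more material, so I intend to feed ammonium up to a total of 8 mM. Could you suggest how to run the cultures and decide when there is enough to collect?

Raise the pyruvate to at least 4 mM, keeping 1 mol for every 2 mol of ammonium added, feeds included. Although the cells get their carbon from CO2, pyruvate-dependent strains use up pyruvate in scavenging the peroxide they make. More ammonia oxidized means more pyruvate spent. When it runs short, division can stop while nitrite keeps accumulating, so your assay would report growth that is not happening.

Count cells twice during early growth, and divide the increase in cells by the increase in nitrite. Use that yield to predict later densities, but keep counting to test the prediction. If counts flatten as nitrite climbs, top up the pyruvate and confirm by counting that growth resumes. Collect when measured density times volume covers your needs, with a margin for recovery losses.

Look for bacterial contaminants too, because extra pyruvate favors them. The ratio is a working recipe from *Nitrososphaera viennensis*, and the true minimum is unknown. Your late counts will show whether it suits your strain.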